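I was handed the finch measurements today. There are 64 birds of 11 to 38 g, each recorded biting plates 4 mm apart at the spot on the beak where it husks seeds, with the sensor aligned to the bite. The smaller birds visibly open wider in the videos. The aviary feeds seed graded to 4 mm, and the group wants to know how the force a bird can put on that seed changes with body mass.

My first thought is whether those unequal gapes need handling. They would if I were after each bird's peak force. The angle at which a jaw is strongest can vary with size, so one spacing can catch small and large birds at different fractions of their capacity. I would then need optima by size class, because borrowing one curve for all of them might send the slope in the wrong direction.

But the question concerns force on a 4 mm seed, and the plates were 4 mm apart at the husking position. Each bird was measured in the posture it uses on that food. If the posture suits some sizes better than others, that is part of the effect I have been asked to describe. Converting to peak would credit birds with force they cannot apply to this seed.

I will take each bird's strongest valid bite, regress log force on log mass, inspect the residuals and give the slope with its confidence interval. I will label the result as bite force at a 4 mm gape.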